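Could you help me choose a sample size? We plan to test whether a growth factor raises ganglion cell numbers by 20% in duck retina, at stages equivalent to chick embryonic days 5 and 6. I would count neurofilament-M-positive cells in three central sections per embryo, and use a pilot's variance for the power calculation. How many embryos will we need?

Your calculation takes one stain as proof of identity in immature tissue of another species. Labels carried beyond the setting where they were validated often collect additional populations, and replication only makes the inflated number more precise. Primers considered specific to one diatom genus, for instance, also amplify another in Arctic water, however many bottles you sample.

In early chick retina, the additional populations are precursors of all the other neuronal classes, which transiently express neurofilament-M and RA4. Neither a migrating shape nor a vitreal location distinguishes them. I suspect that duck is similar, in which case you could mistake a general rise in neurogenesis for extra ganglion cells.

Use the pilot to settle identity first. Look for Prox1 or AP2α in neurofilament-positive cells, since overlap would indicate horizontal or amacrine precursors. Alongside, try the count that works in chick through about day 6: Islet1-positive or Hu C/D-positive cells lacking Prox1. Confirm that these lack AP2α in both groups. At your later stage, or if the factor hastens development, also exclude choline acetyltransferase-positive amacrine cells, which pass both filters. Then calculate your sample size from the between-embryo variance of that validated count.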